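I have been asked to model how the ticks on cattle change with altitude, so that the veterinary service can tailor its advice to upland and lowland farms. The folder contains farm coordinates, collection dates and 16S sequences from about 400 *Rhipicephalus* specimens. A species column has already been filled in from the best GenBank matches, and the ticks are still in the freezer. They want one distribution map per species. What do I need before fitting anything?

The name on a sequence record is its submitter's claim, and percent identity does not test that claim. Even a perfectly matching complete mitogenome could put one species' farms on another's map. More sampling would only repeat the mistake.

I will therefore start with the references behind that column. I need a list of plausible cattle ticks, including synonyms, and several independently identified 16S sequences for each. Missing species cannot compete for the top hit, so I will sequence vouchers to cover them.

Next I will cut all records to our amplicon, align them with the queries and build a bootstrapped maximum-likelihood tree. Any reference lying away from its namesakes stays out pending verification, although it might prove a real lineage. Then I will reassign the ticks and confirm each cluster by morphology and COI, adding nuclear markers where species share mitochondria.

I cannot predict whether any names will change. Known ticks withheld from the database will test the assignments, and unresolved specimens will appear on the maps as provisional.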